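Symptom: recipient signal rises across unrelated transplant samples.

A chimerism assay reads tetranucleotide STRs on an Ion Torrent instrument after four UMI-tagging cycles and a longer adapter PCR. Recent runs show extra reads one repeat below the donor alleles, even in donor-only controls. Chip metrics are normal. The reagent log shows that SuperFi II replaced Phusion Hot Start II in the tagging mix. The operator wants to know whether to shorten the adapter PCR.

Likely cause: The new tagging enzyme produces more stutter. Both polymerases proofread and carry a DNA-binding domain, but these properties do not predict strand slippage, and this swap can roughly double it. The products form before sequencing, so normal chip metrics cannot exclude them.

Shortening the adapter PCR is a poor first move. The enzyme in those four tagging cycles can have the larger effect, even on uncollapsed reads. UMI consensus will not equalize the enzymes either, because an early slipped copy can dominate its family.

Action:

1. Tag aliquots of known donor-only DNA with each enzyme, and give them identical adapter reactions.
2. For every locus, express n−1, n+1 and other errors separately as fractions of assigned reads.
3. Recalculate using consensuses from families with three or more reads.
4. Examine wrongly called families. If the true allele is missing entirely, the error probably arose during tagging.
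5. Restore Phusion if it is cleaner, or validate new stutter limits before reporting recipient DNA.

The size of the gap is not well established across panels or platforms, and lots may differ. Derive limits from your own controls.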